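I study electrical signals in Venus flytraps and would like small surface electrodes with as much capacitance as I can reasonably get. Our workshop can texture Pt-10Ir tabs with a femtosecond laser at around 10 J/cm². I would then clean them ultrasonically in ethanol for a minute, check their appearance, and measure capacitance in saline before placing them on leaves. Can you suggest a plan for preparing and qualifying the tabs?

A capacitance reading comes from charge gathering wherever electrolyte meets metal, so it describes the tab as it stands after every preparation step. The laser creates fine relief and scatters nanoparticles over it, and the cleaning decides how much of each remains.

With your alloy and fluence, a minute of ultrasound in ethanol carries off parts of the relief itself, some as long as about 10 µm. The tabs would nevertheless pass your appearance check. They would also have less capacitance than tabs cleaned with a dry-ice jet, known as CO₂ snow. All this happens during manufacture, so it applies to electrodes meant for plants too.

The jet dislodges smaller bits, up to about 4 µm. It clears the visible loose particles, and the shape withstands short-term cycling about as well as after ultrasound.

Ask the workshop to texture each tab in sections and spray each section on completion, with the snow nozzle inclined about 30° to the stage. Then skip your ultrasonic wash and qualify the tabs by their capacitance in saline.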